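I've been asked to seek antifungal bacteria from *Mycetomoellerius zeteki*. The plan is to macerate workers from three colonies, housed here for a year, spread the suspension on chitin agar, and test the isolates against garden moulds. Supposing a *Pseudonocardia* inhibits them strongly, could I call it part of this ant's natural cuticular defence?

I'd be naming a location after recovering something from the entire specimen, and bulk recovery sweeps in whatever is adjacent. Selenite stuck outside algal cells gets reported as intracellular for that reason. Here the inside could pass for the outside, since several attine lineages keep *Pseudonocardia* in the gut. I could end up describing a surface defence that wild ants don't have.

The year indoors matters separately. This species can gain cuticular *Pseudonocardia* in captivity while lacking it in the field, however faithfully *Acromyrmex* keeps its own.

I could claim only an antifungal isolate from captive ants. For more, I'll preserve young workers and foragers at several wild nests and sequence propleural plates and guts separately, skipping culture, which magnifies rare strains. Unless field plates are consistently positive, I won't call it a natural cuticular symbiont.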